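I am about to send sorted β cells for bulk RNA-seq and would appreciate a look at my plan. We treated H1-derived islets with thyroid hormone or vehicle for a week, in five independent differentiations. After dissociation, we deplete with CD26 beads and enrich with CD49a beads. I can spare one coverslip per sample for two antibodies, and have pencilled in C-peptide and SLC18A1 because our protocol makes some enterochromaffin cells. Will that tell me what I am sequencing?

Swap SLC18A1 for somatostatin. This sort can bring δ cells along with β cells, on the order of 15 to 20 percent of the product. Your panel would show them only as unlabelled nuclei, and you could attribute their RNA to β cells. Findings vary among groups, so let your coverslips settle whether it happens here.

Plate at low density, add DAPI, and assign several hundred cells to four bins: C-peptide only (presumptive β), somatostatin only (δ), both (polyhormonal) and neither. Express each as a proportion p of all n nuclei, with a 95% margin of 1.96 × √(p(1−p)/n).

Keep RNA from both bead fractions and the flow-through for INS, GCG and SST qPCR. SST concentrated in the CD49a+ cells would corroborate carryover. Return to SLC18A1, with glucagon, if the "neither" bin is large or GCG persists.

Then compare δ proportions between hormone and vehicle, since a shift could resemble regulation of SST or HHEX. Model that proportion if your replicates allow, disclose substantial δ content, and localize key hits by co-staining with C-peptide and with somatostatin.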